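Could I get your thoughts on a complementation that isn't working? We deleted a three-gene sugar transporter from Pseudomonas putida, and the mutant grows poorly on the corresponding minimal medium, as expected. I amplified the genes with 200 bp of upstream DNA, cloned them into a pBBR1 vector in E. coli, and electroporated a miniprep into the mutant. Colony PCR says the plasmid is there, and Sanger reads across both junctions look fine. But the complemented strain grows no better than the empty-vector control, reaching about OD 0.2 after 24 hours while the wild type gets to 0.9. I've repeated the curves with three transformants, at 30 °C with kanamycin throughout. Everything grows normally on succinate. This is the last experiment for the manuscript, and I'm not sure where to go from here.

I suspect the genes aren't being expressed. Sugar transporter genes often sit within a longer operon, so your 200 bp may lack the promoter or an activator site. Normal growth on succinate argues against a general plasmid burden.

I'd consider these causes, in order:

1. The promoter is missing. Check whether the upstream gene runs in the same direction, and whether your insert faces away from the vector's lac promoter. RT-qPCR against wild type after sugar exposure, with a no-RT control, will test expression. The fix is to clone the genes with a good ribosome binding site behind the real operon promoter or an inducible one. With LacI/Ptac, try 0, 0.05, 0.2 and 1 mM IPTG, since too much transporter can also impair growth.

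2. The deletion affects a neighbour. A marker or out-of-frame scar could silence a downstream porin, enzyme or regulator. Include the next gene in your RT-qPCR. If it's down, add the downstream genes to the construct or remake the deletion in frame, bearing in mind that poor sugar uptake could itself reduce induction.

3. The insert carries a mutation. Junction reads miss the middle, and all three transformants came from one miniprep. Send that for whole-plasmid sequencing today, as it's the cheapest check. If it's mutated, sequence more E. coli clones grown at 30 °C, because transporters can be toxic there.

4. The mutant has a second mutation. If the other checks are clean, test an independent deletion isolate or sequence the genome.

In the next growth curves, include wild type carrying each plasmid, all with kanamycin. Poor growth with both implicates the vector or antibiotic on this sugar, while poor growth with only your construct suggests harmful overexpression. Run to 48 hours to catch a long lag.

Since the manuscript is waiting, I'd start restoring the native locus by allelic exchange now, with a silent marker. Rescue would exclude a second mutation, though not polarity. Single-copy mini-Tn7 complementation addresses both if pBBR1 remains troublesome.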